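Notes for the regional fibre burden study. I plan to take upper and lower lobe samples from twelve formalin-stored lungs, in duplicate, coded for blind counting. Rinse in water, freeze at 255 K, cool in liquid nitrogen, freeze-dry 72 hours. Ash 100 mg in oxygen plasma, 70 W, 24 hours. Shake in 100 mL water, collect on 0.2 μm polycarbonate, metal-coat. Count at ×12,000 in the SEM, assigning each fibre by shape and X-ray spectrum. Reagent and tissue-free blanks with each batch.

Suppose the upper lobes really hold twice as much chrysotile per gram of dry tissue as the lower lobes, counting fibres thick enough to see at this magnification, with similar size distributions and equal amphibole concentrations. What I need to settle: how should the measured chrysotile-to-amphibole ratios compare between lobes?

Let's write each measured ratio as the true ratio multiplied by the recovery of chrysotile relative to amphibole. When we divide upper lobe by lower, that factor cancels unless it differs between lobes. Tissue mass and filter area already cancel within each ratio.

Our first worry is that chrysotile is the more fragile mineral. Freezing, ashing and shaking can split its bundles, adding countable fibres or producing fibrils too thin to see, while amphiboles change less. That could bias the absolute ratio appreciably. But we have similar size distributions and identical, fairly gentle handling, with no sonication. To erase the contrast, chrysotile would have to be counted half as efficiently in the upper lobe, and nothing here suggests that.

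Then we have identification. Chrysotile loses magnesium in the lung and in acidic formalin, and thin, coated fibres give weak spectra, so we may misassign some. Both lobes share the same patient and storage history, however, and low-temperature plasma ashing largely preserves the mineral. The loss should be similar in both.

Finally, upper lobes can carry more dust, which might hide thin fibres. Ashing removes the carbon and water dissolves much of the salt, so we would need a visibly crowded filter to lose anything like half, and we could then filter a smaller volume.

We should therefore expect the measured chrysotile-to-amphibole ratio to be about twice as high in the upper lobes as in the lower. That comparison applies to fibres visible by SEM, even if the absolute ratios are somewhat biased.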